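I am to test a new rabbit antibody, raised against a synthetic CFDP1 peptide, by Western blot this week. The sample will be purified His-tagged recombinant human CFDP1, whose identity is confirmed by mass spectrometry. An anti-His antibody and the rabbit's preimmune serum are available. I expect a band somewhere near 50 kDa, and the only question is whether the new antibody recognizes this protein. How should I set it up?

A CFDP1 band near 50 kDa gives me a moment's pause. In cell lysates, a signal at that height can appear with two antibodies and still probably be off-target, since the band that weakens on knockdown in mouse cells lies around 45 kDa. The evidence for that is slim, but if I were identifying endogenous protein I would want a verified knockdown and antibodies against unrelated regions.

Here, though, the lane will contain purified protein of known identity. I don't have to pick it out from thousands of cellular proteins, and showing recognition is exactly what a tagged standard is good for. Any effect of the tag on migration is irrelevant, because I am not using its position to identify anything in a lysate. The ordinary blot will do.

1. I will prepare a short dilution series, perhaps 100, 30 and 10 ng, in reducing sample buffer and heat it.
2. I will run three identical sets by SDS-PAGE, each with a ladder and a buffer-only lane.
3. I will transfer the proteins, check the transfer, block the membrane, and cut it into the three sets.
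4. I will probe one with the new antibody, one with preimmune serum at a comparable dilution, and one with anti-His.
5. I will wash them, add the appropriate secondary antibodies, wash again, and image without saturating the bands.

The anti-His set will show me where the protein is and that it reached the membrane. If that set is blank, I will fix the blot before judging anything. If only the anti-His set works, I will try more of the new antibody before calling it negative.

If the new antibody gives a band at the anti-His position that follows the amount loaded, and the preimmune serum does not, I will record that it recognizes recombinant CFDP1 on a Western blot.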